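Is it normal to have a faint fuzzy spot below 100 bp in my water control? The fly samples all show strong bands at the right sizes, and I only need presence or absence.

Yes, that's normal. A faint, fuzzy spot below 100 bp is almost certainly primer dimer or leftover primer. It often shows most clearly in the water control because the primers have no template to work on and pair with each other instead. As long as that lane has no band at the size of your product, the control is clean and you can score your samples as they are.

The one exception is if your expected product is itself around 100 bp or smaller, where dimer and contamination can be hard to separate. In that case, run the water control beside a positive sample on a 3% agarose gel with a 50 bp ladder. Dimer usually stays diffuse and runs lower, whereas contamination gives a sharp band level with the real product. If you see that, repeat with fresh water, mix and primer dilutions.

Otherwise there's no need to change anything. Should you want a tidier gel next time, use a hot-start polymerase or lower each primer to about 0.2 µM. Just remember that a fly lane showing only that low spot has no product, and it's worth checking that prep with control primers before calling it a true negative.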